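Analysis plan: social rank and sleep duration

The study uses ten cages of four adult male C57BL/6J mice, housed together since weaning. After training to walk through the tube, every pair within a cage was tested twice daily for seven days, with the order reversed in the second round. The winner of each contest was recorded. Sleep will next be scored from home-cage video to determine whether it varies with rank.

We will assign ranks directly from tube wins within each cage, accepting an order once it has held for at least four consecutive round robins.

Tube results are doubtful when singly housed strangers meet nowhere else, because their ranks may keep shifting through the week. Such animals first need a round robin of home-cage resident-intruder encounters, in which relative defensiveness predicts rank better than aggression or weight. Our males have shared cages since weaning, so the tube is measuring existing relationships and no staged encounters are required.

As routine quality control, we will plot Elo ratings and compare rank stability and repeated pairwise wins with coin-flip simulations. Findings on rank stability are mixed across laboratories, so the analyst should verify each cage separately. Cages that miss the criterion will continue testing, and any that remain unsettled will be reported and excluded before sleep is scored.

Sleep will be scored blind to rank. We will model its duration with rank as a categorical fixed effect and cage as a random effect.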